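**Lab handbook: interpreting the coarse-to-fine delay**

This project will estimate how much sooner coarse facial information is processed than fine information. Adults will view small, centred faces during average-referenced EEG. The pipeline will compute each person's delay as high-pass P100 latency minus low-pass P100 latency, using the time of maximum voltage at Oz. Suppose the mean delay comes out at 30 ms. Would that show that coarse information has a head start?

Small, centred high-pass faces can evoke a negative peak at Oz, O1 and O2 in such recordings, so that delay may not compare two P100s.

1. Plot conditions individually there and at PO7 and PO8, because collapsing can hide reversed polarity.
2. Check timing and size yourself, because labs' results conflict, including on which peak is earlier or larger.
3. Set one window spanning both peaks, beyond 140 ms if necessary, so neither is clipped.
4. Confirm that both are positive at PO7 and PO8, then recompute the delay there, so it compares like with like.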